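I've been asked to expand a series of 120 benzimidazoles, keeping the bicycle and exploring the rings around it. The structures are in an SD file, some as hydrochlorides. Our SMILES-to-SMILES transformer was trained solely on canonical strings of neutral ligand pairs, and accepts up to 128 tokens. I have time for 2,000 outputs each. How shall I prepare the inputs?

One piece has to survive a left-to-right rewrite, so I wonder whether its place in the sequence counts. It does for models trained on randomised, aligned pairs, which probably acquire a habit of leaving the opening alone. For one of those I'd put the benzimidazole first, so that a side ring didn't get the protection.

That tactic depends on the model having learned to read molecules in many different orders. Ours has only ever seen the canonical one. Rearranged strings would be unfamiliar input, and core-first writing doesn't carry over to such models. It can even lower scaffold recall.

The ordinary preparation is right, then. I'll strip the salts, neutralise, write canonical SMILES with the toolkit used for training, check the token limit, and run all 120.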